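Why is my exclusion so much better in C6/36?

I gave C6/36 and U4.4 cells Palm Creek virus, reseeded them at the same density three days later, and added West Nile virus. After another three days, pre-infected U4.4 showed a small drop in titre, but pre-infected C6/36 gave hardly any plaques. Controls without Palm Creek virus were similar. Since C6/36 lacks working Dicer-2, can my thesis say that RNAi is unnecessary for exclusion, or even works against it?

What stands out is that your biggest drop comes from RNAi-defective cells six days into an acute infection. Without RNAi, an ordinarily benign flavivirus can start harming cells around days three to four, and may cost them half or more of their viability. Such cultures support a challenger poorly whether or not true exclusion is operating.

You reseeded before much of that damage would appear, and your controls show only that the lines perform alike without Palm Creek virus. Neither claim follows yet, because damage could both exaggerate suppression and conceal the loss of an RNAi-dependent mechanism.

Here is what I would do, with the first step taking priority.

1. Run mock and Palm Creek-only wells of each line through the full schedule. Inspect them and perform MTT assays. Express viability as 100 × infected signal / that line's mock signal, remembering that MTT reflects metabolism as well as numbers.
2. Repeat the challenge at matched densities, treating U4.4 as your main model. Show log10(challenge-only titre / pre-infected titre) next to viability. Your nearly empty plaque plates may hide differences.
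3. Add persistent cultures, passaged until they look and grow normally and titres settle, which can take 10–30 passages. Weaker exclusion may remain in healthy C6/36, but these cultures also make much less virus, so health is not the only change.
4. Try an unrelated challenger. If only sick cultures suppress it, suspect a nonspecific effect, although healthy cells can also block unrelated viruses.
5. Test RNAi in U4.4 using first viruses with and without sequence shared with the challenger. Look for extra suppression that vanishes with an unmatched challenger, plus 21-nucleotide RNAs from both strands of the shared region.

This warning rests on limited, correlational evidence, and step 1 checks it for your virus. Comparable health would ease it. Poorer C6/36 viability would mean writing "probably cytopathic, with the role of RNAi unresolved".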